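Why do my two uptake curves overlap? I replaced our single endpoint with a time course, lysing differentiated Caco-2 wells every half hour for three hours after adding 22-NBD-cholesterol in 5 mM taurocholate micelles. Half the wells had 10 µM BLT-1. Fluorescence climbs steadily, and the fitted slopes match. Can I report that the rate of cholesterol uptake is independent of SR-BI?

Matching curves can arise because this probe enters despite SR-BI blockade, possibly passively. Expect nearly full NBD signal where BLT-1 would cut 21-methylpyrenyl-cholesterol uptake by over 60%. Extra time points or replicates cannot establish independence. Rerun with both probes and compare treated/vehicle ratios. If only pyrene declines, that supports SR-BI involvement.

Results vary by lab, so check carriers, ezetimibe and receptor knockdown before labelling NBD your passive control. High ezetimibe doses can reduce its entry into Caco-2 cells, and SR-BI deletion can reduce it in mouse macrophages.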